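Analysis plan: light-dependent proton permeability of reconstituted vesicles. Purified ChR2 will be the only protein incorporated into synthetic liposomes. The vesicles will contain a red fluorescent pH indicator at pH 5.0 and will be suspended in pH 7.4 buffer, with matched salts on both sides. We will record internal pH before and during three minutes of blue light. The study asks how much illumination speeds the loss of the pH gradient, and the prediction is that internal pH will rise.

The predicted direction follows from the gradient, and we will analyse the traces as ordinary proton efflux. Such a prediction fails for lysosomal ChR2 in HEK293T cells, where light lowers luminal pH provided that V-ATPase is active. These liposomes contain ChR2 alone. With no pump to move protons inward, opening the channel lets them run out of the acidic interior.

Fluorescence will be converted to pH using a calibration curve for the encapsulated indicator. For each run, we will fit a straight line to the dark baseline and another to the initial linear portion after light onset. The light-induced rate will be the second slope minus the first, in pH units per minute.

Protein-free liposomes will receive the same illumination and analysis, to account for bleaching and passive leakage. Their rate will be subtracted from that of the ChR2 vesicles. Independent reconstitutions will serve as replicates, and we will report the mean difference with its 95% confidence interval. A positive difference will be interpreted as light-gated proton efflux through ChR2.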